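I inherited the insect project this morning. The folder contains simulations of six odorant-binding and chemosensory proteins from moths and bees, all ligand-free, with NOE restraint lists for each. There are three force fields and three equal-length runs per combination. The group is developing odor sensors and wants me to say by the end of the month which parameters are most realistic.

What counts as one observation? I have 54 trajectories, but NOEs average over conformations, and scoring trajectories alone would penalize each for sampling only part of the ensemble. I should end up with eighteen NOE scores.

I'll average r^−p across all frames of each triplicate and take the −1/p power. I don't know the tumbling times yet, so I'll try p = 3 and 6. Each score is the mean overshoot of the upper bounds, including zeros.

Before trusting those numbers, I'll group large overshoots by residue. These binding pockets contain aromatic rings, and one misassigned ring could swing the comparison. Any justified edit goes into all three analyses, with unedited results alongside.

My bigger worry is having only six proteins, all largely helical. Their differences could swamp the parameter effect. I'll fit a mixed-effects model with force field fixed and protein random, adding nested replicates for per-run hydrogen bonds, surface areas and radius of gyration. Then I'll refit without each protein. If metrics conflict, I'll say so. A broad ranking must wait for dozens of varied proteins.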